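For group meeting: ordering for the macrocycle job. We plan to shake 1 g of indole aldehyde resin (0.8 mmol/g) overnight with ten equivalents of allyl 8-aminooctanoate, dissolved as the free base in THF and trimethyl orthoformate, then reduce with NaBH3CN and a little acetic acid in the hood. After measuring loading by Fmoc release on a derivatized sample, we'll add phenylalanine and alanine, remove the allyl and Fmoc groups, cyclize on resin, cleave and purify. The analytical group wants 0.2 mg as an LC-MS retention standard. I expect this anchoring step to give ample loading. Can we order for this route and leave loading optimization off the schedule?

How much loading does this job need? One gram of resin offers 0.8 mmol. The macrocycle should weigh about 360 g/mol, so the theoretical yield is near 290 mg. The request is 0.2 mg. That means I need an overall yield of about 0.07%.

Could the anchoring fail almost completely? I see little reason it would. The amine is primary and unhindered, and it is present in tenfold excess. It is already the free base. THF swells the resin, and orthoformate removes water. An indole aldehyde is less electrophilic than a simple benzaldehyde, but an overnight reaction allows for that. Cyanoborohydride with acetic acid should then reduce the imine and spare the allyl ester.

Might the amino ester consume itself first? Closing a lactam would require a nine-membered ring, which is unfavorable. Reaction between molecules should be slow at room temperature, and the excess covers small losses.

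What about the later steps? Coupling phenylalanine onto the secondary amine may be sluggish, but this linker is routinely acylated. Could I lose the chain as a diketopiperazine? That familiar problem with backbone anchoring needs an alpha amino ester. Here the long chain puts the ester too far away.

Will the ring close? I count fifteen atoms, including a flexible run of seven methylenes. That is far more forgiving than an ordinary cyclic tripeptide. High loading could produce some cyclic dimer, but purification and mass should distinguish it.

What if several steps go badly? Suppose I get 20% loading, 50% through assembly, 10% cyclization and 50% recovery. I would still have about 1.4 mg, seven times the request. The planned Fmoc measurement would also expose a gross failure early.

With that margin, I am confident the loading will be ample. Order for this route and leave loading optimization off the schedule.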